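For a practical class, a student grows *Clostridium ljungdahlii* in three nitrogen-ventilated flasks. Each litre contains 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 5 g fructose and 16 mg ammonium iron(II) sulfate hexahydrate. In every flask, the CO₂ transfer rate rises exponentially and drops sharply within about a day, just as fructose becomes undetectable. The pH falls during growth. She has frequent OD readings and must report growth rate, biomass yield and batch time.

**1. When would such measurements understate what the organism can do?**

They would do so if a trace nutrient ran out before the sugar. This happens in ordinary YTF, whose yeast extract and tryptone provide too little iron for *C. ljungdahlii*. Cultures still agree and finish their fructose, but take roughly twice as long and reach under two-thirds of the density possible with 20 µM added iron(II). The warning is a prolonged flat or sagging metabolic rate while sugar remains. It is easily attributed to acidification, and it calls for parallel cultures with and without the suspected nutrient.

**2. Does that concern apply to her flasks?**

It does not, because her recipe includes iron. Dividing 16 mg/L by the salt's molar mass of 392 g/mol gives about 41 µM. At approximately 5 µmol per gram of fructose, she needs only about 25 µM. That demand is a rough estimate, but her own curves settle the matter. An exponential rise that ends abruptly as fructose disappears indicates carbon exhaustion. There is no plateau to explain, so she has no reason to screen supplements or titrate iron.

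**3. How should she obtain the requested values?**

She should use the usual analysis. First, she subtracts the medium blank from each OD and corrects for any dilution used to stay in the photometer's linear range. She then plots the natural logarithm of OD against time and takes the slope of the straight portion as the specific growth rate. Batch time runs from inoculation to the sharp fall in CO₂ rate. For yield, she converts the OD increase over that interval to dry mass per litre with a calibration and divides by the 5 g/L fructose consumed. She calculates each quantity per flask and reports the mean and standard deviation, together with the complete recipe and growth conditions.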